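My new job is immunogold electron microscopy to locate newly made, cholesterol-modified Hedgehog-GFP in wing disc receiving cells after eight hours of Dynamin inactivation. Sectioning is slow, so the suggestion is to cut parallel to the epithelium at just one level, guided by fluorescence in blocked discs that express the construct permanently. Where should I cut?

That guide would draw me to the basal membranes, where permanently expressed protein piles up. Yet protein induced with the block is mostly punctate by fluorescence, with no visible basal buildup. If the pile consists of older or overexpressed material, I would be aiming at the wrong pool altogether. Basal sections would certainly miss the puncta higher up.

I need discs whose expression starts with the block, plus uninduced and unblocked controls. I'll map siblings with complete confocal stacks, then cut perpendicular to the epithelium to include its whole height.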